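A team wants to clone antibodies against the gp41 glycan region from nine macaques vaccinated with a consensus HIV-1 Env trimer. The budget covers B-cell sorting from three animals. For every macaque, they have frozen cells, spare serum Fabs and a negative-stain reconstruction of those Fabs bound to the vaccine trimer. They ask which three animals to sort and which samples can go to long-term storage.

Visible density requires both that an animal made the antibody and that the probe displayed it on enough particles. A blank on the vaccine trimer can mean that either condition failed, so it cannot exclude a donor. Changing the trimer leaves the antibodies unchanged but can reveal conserved gp41 responses, perhaps by shedding dominant strain-specific binders. It follows that all nine samples need separate, comparable maps on a related, native-like trimer that the macaques never received and that retains this region. Choose donors among animals positive on either probe, and check decisive negatives by competition binding.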